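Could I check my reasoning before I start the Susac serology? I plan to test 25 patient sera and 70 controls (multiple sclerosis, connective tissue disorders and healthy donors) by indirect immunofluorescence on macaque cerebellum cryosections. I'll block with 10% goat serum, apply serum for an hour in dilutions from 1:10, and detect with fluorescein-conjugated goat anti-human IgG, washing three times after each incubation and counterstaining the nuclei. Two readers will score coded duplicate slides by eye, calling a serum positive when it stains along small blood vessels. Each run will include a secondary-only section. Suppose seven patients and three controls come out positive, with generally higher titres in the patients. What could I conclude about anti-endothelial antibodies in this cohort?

Seven of 25 is 28%, and three of 70 is about 4%. Fisher's exact test gives a p value of roughly 0.003, and the higher patient titres point the same way. Coded slides limit reader bias, and the secondary-only section covers the conjugate binding directly to macaque tissue.

I do wonder whether staining along vessels has to be endothelial, since aquaporin-4 antibodies bind the astrocytic endfeet around them. To explain your result, though, several of the seven patients would need to carry an antibody that is rare outside neuromyelitis optica spectrum disorder, and there is no reason to expect that in clinically diagnosed Susac syndrome. It also typically stains the pial surface and a meshwork in the granular layer, which your readers would see on the same sections. If it turned up anywhere, a connective tissue disease control would be a likelier source, and that would narrow your difference. So it doesn't change my reading.

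You could conclude that IgG against brain microvessels, consistent with anti-endothelial antibodies, is more frequent and generally of higher titre in your Susac patients than in these controls. It marks a subset, with sensitivity of about 28% and specificity of about 96%, both imprecise at this sample size. The assay doesn't identify the antigen or establish that the antibodies cause injury. A high titre would support the diagnosis, while a negative result would not rule it out.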